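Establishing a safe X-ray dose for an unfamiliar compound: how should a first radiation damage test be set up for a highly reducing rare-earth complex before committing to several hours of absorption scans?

Use a sacrificial spot to run quick, repeated near-edge scans, and find how much exposure it takes before the spectrum changes. Match the dilution, windows and temperature to the real measurement, ideally in a cryostat at 80 K or below, because the limit only holds for those conditions.

Align on one part of the sample, then close the shutter and move to fresh material. Start with the beam attenuated about tenfold and spread as widely as the sample allows. Take 10 to 20 scans of 30 to 60 seconds each, from about 30 eV below the edge to 70 eV above it, with a reference foil. Record the flux, beam size and exposure time.

Overlay the scans, subtract the first from each, and plot the change against cumulative exposure. At the L3 edge, oxidation of divalent Sm, Eu, Tm or Yb moves intensity to a peak about 7 to 8 eV higher. Ions whose extra electron is in a 5d orbital may shift by only 1 eV or less, so also watch the shape and compare with the trivalent precursor. For tris-cyclopentadienyl complexes of Gd to Er or Lu, use the second derivative. The trivalent form has an extra minimum about 2 to 3 eV below the white line, so its growth in your sample signals oxidation.

If nothing changes, repeat at your intended flux for as long as you plan to spend on one spot. Damage can be complete before the first scan ends, so compare with a fresh spot at much lower flux. If an unexposed spot has also changed by the end of the test, suspect an air leak or thermal decomposition.

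I would limit each spot to half the exposure that gives the first reproducible change, roughly 1 to 2% in the white line. If that is too short for a full scan, attenuate further or average quick scans from fresh spots two beam widths apart. Keep the shutter closed during pauses, save scans separately so you can discard late ones, and check for beam marks when you unload.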